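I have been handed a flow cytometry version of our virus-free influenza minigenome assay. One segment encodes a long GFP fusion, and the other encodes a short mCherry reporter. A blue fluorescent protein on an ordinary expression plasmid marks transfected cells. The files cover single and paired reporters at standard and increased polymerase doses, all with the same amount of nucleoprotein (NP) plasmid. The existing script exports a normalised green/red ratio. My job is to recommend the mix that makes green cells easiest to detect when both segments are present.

These signals arise when the polymerase copies and transcribes templates that must be coated with NP, and both segments draw on the same supply. More polymerase at fixed NP could therefore leave the long template worse off. That explanation is unproven, and my expectations come from luciferase reporters, so I need to check the effect here.

The script calculates (green together / red together) / (green alone / red alone). A drop in green alone could raise that number while my paired samples become harder to detect. I will export all four background-corrected mean intensities and divide each by its standard-dose value. I will gate on blue, since gating on green would discard the very cells that had dimmed.

The design also lacks the most promising condition. I will run baseline, extra NP, extra polymerase and all four support plasmids scaled together, keeping total DNA constant and including single and paired reporters. Even if extra NP does nothing by itself, it may matter once polymerase rises. I will recommend a mix only if green intensity reproducibly increases in the paired samples.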